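An immunologist would assume that an implant which still degrades after neutrophil depletion is being attacked by other cells. Yet disabling oxidant production in neutrophils and related immune cells essentially halts the breakdown of oxidation-sensitive gels. The few neutrophils left after depletion may be sufficient.

Likewise, physiologists take fluorescent cells to represent a human neural graft. Some grafted cells turn off their reporter as they become neurons, so recordings possibly underrate the graft's maturity. In each case, important cells fall outside a tool's supposed coverage.

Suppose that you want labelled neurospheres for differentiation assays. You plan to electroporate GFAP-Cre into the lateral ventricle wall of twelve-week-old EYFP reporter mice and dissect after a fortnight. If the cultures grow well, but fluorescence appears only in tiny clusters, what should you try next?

This workflow presumes that the cells treated include the cells that do the job. When they don't, the job gets done out of sight. Here the sphere founders keep working like the residual neutrophils, and stay dark like the silenced neurons. You could mistake the clusters for ailing stem cells and lose months adjusting the medium.

Adult ventricular electroporation essentially bypasses the sphere-forming lineage, even with a GFAP promoter and an eight-week chase, probably because delivery favours the ependymal layer. The cells labelled there make a few neurons in vivo, but their 5–10-cell clusters die away despite extra feeding, FGF2 or LIF.

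1. Switch to GFAP-CreERT2 reporter mice and induce about three with tamoxifen. Expect deeper astrocytes to recombine as well.
2. Set a minimum sphere size before scoring, and tally clusters separately.
3. Passage labelled spheres, and use those that regrow for differentiation.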